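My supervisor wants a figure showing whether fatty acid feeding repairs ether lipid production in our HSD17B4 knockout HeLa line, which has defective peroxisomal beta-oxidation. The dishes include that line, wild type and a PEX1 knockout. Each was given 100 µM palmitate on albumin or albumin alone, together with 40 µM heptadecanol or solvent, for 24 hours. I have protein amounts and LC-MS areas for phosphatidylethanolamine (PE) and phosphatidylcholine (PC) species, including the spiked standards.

The detail that matters is that the supplement is palmitate, which affects labeling of the two head groups differently. Wild-type cells given palmitate put much less heptadecanol into ether PC but only slightly less into ether PE. Cells without peroxisomal beta-oxidation regain nearly all their ether PE synthesis, yet their ether PC does not budge.

A PC figure could thus tell me that feeding failed when it worked. A pooled figure would understate the mutant's improvement while comparing it with a lowered control. I need one panel per class, with the conclusion resting on PE.

First, I select PE(O-39:7) for the main panel and PC(O-37:4) for the second. I check that they are abundant and climb with labeling time. If either fails, I choose another main product in that class from O-37:4, O-37:5, O-39:6 and O-39:7. I ignore odd-chain diacyl species, since making them requires no peroxisomes.

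Second, I convert areas to arbitrary units with (marker area / class standard area) × standard amount / mg protein. The standards are PE(14:0/14:0) and PC(14:0/14:0).

Third, I remove background by subtracting the solvent dishes from the heptadecanol dishes, matching genotype and supplement.

Fourth, I compare the mutant's corrected PE value on palmitate with its value on albumin alone. That rise is the rescue. Both wild-type conditions go alongside it to show how complete it is.

Finally, I confirm that the PEX1 knockout sits near zero and that other labeled ether PE species track my marker. If palmitoyl diacyl PC has increased while other PC species have dropped, I will suspect a change in PC composition before inferring inhibition.

The cause remains uncertain, and the pattern is known from just one dose and duration in HeLa. My two panels will show whether it holds in this clone.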